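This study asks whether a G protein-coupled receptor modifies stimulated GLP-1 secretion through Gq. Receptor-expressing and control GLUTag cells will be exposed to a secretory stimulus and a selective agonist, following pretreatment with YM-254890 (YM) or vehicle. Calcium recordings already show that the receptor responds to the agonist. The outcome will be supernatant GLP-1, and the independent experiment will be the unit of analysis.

**Stimulus.** The primary analysis will use secretion evoked by 300 nM phorbol 12-myristate 13-acetate (PMA), which YM does not detectably reduce. Forskolin/IBMX is unsuitable because YM suppresses its response independently of the receptor, even at 100 nM. That loss could mimic blockade of a stimulatory receptor or conceal rescue from an inhibitory one.

**Validity.** YM will be applied for 15–30 minutes at the lowest concentration that nearly abolishes agonist-evoked calcium flux while preserving responses to 15 mM KCl. Both cell types will contribute basal, stimulus-only and stimulus-plus-agonist measurements, with and without YM. Interpretation requires that YM spare raw stimulus-only secretion, since normalization cannot fully repair heavy suppression.

**Estimate.** Within each pretreatment, effect = 100 × (stimulus plus agonist / stimulus only − 1). Attenuation by YM across experiments will support Gq involvement. An unchanged effect under verified blockade will count against it.

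**Contingency.** If PMA obscures the receptor's effect, we will pilot the less thoroughly tested 50 mM KCl. Findings obtainable only with forskolin/IBMX will remain provisional pending genetic confirmation.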